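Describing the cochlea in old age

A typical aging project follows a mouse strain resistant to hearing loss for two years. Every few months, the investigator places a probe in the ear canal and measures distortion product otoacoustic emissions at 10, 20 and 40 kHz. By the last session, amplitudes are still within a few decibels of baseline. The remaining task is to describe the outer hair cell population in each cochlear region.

This description requires histology. An old ear can produce almost youthful emissions from a region nominally responsible for them that lacks half to three quarters of its outer hair cells. Because degeneration can begin at the apex, lower and middle frequencies deserve the least trust.

Count labeled outer hair cells over 100 micrometer lengths from apex to base, including every tested place. Express each density as a percentage of the young, same-strain mean at that position. The extent of concealed loss is uncertain in most strains, and these counts establish it for yours.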